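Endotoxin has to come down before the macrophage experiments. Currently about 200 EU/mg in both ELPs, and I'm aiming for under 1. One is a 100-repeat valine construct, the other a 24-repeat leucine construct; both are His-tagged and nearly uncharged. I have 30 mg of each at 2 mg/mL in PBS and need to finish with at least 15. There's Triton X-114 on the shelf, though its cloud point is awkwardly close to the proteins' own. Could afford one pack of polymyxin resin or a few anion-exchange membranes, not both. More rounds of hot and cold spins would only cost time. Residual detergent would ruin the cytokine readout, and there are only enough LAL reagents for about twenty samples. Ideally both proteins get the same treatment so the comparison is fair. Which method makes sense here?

Buy the anion-exchange membranes and run both proteins in flow-through mode, cold and in low salt. Endotoxin binds strongly while nearly uncharged ELPs should pass through, and nothing is added that could affect the macrophages. Triton would be hard both to separate from these proteins and to remove afterwards. Polymyxin can lose hydrophobic protein and leach, which would suppress LPS responses.

Dialyse both at 4 °C into 20 mM Tris, pH 8, with 25 mM NaCl, using a 3.5 kDa membrane. That pH keeps the His tags largely uncharged, so they hold less endotoxin. Dilute to about 1 mg/mL and keep everything chilled. Use a separate strong anion (Q) membrane for each protein. Sanitise with 1 M NaOH for 30 to 60 minutes if the manufacturer allows, rinse with endotoxin-free water and equilibrate until the pH is back to 8.

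Short leucine ELPs can stay aggregated after warming or thawing, so extra hot and cold spins could cost you protein as well as time. If yours is hazy in the cold, bath sonicate it on ice for 30 minutes before loading, or the membrane may trap it. This varies between labs, so check that a small portion clears first.

Try 2 mg of each first to check recovery. Then load the rest slowly, around 1 mL/min for a small syringe unit, and chase with a few mL of buffer. Plan on two passes, using a fresh or regenerated membrane for the second, since you need a reduction of over 200-fold. Collect into pyrogen-free tubes and restore the salt with endotoxin-free concentrate, avoiding further dialysis.

I'd allow four LAL samples for the two passes, two for buffer blanks and four for the final stocks with and without a spike, leaving ten for repeats and any standards. Dilute enough that the ELP stays clear at 37 °C, because clouding can distort the reading, while keeping 1 EU/mg within detection range.

If clearance stalls, endotoxin is probably bound to the protein. Bind both ELPs to nickel resin, wash cold with about 50 column volumes of 0.1% Triton X-114, then at least as much detergent-free buffer, and repeat the Q step after elution and buffer exchange. In that case, include a mock-processed buffer on the macrophages, with and without LPS, to reveal detergent carryover.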